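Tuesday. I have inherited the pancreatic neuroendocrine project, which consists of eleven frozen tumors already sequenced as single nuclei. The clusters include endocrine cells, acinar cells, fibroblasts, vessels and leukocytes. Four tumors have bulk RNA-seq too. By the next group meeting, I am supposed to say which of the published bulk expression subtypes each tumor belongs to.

My instinct is to total everything, since bulk includes everything. But my proportions reflect which fragment was cut and which nuclei survived, and nuclear counts miss cytoplasmic RNA. An acinar-heavy sample might simply match references containing normal pancreas.

So I will pick out neoplastic nuclei by markers and inferred copy number, total their raw counts per tumor, and align those profiles to the reference for my main calls. This has not worked uniformly for other groups, so I will also build unfiltered totals and see which better matches my four bulk samples.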